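An enzyme still works after losing one attachment point for its iron-sulfur cluster, so a hasty reader decides that the point never held the cluster. But rebuilding with excess iron and sulfur probably fills a site that was merely weakened.

A drug-inducible gene switch in mice can also be less inactive than advertised. One fires in untreated thymus, where cells freed from growth restraint multiply disastrously. In each case, inactivation is partial and circumstances enlarge what remains.

**Worked case**

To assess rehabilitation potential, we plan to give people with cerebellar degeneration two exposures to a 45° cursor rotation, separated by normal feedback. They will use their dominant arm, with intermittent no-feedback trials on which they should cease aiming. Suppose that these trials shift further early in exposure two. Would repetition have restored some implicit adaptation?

The instruction, like the mutation or the withheld drug, may only reduce its target activity. A remembered strategy supplies the excess, and some probably spills into the test trials. Patients who merely recalled where to aim could thus appear to have recovered, so the conclusion needs another measure.

Use a cursor fixed 15° off target, which patients are told to ignore throughout, and end both exposures with ten no-feedback cycles. Restored recalibration should appear here too, where no switching is required. Should adaptation decrease, compare it with first exposures in similar patients given equal normal-feedback practice, because washout feedback can produce a decrease by itself.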